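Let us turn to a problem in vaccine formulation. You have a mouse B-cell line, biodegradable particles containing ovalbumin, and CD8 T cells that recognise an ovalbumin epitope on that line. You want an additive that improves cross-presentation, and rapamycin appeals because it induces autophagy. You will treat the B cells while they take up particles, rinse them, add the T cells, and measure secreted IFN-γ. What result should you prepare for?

Prepare for the signal to go down. A drug can induce autophagy and still leave you with a weaker coculture. With human B-cell lines, rapamycin can do so after thorough rinsing, while survival, uptake and surface MHC-I seem fine. Even recognition of ready-made peptide can suffer. The evidence is slim and may not carry over to mouse cells, so find out in a pilot.

That ready-made peptide is your key tool, because it skips processing. Give it its own wells at every drug dose and with vehicle. Dilute it until it matches the particle response, with both below saturation, because too much will conceal suppression.

Now take drug over vehicle for each antigen, and subtract the natural log of the peptide ratio from that of the particle ratio. Test that difference across independent experiments. If suppression multiplies both responses by the same factor, it cancels. Is the remainder processing? Measure uptake of labelled particles before you say so, because cells that swallow more can present more without processing any better.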